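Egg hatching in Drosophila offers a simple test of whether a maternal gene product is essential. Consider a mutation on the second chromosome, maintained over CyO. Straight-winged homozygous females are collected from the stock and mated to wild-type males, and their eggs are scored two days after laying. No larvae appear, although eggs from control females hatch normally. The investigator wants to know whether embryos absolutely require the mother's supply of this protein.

Derive the homozygous females again, through a different balancer or by genotyping the offspring of unbalanced heterozygotes, before declaring the requirement absolute. A parental balancer can affect apparent viability even after it has segregated away. Scoring more eggs cannot expose this, since all the mothers share one stock history. The evidence is limited and comes from certain C. elegans double mutants, so comparing routes is how to learn whether it matters in these flies. Meanwhile, report only that no eggs hatched from CyO-derived females, noting that the balancer may contribute.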